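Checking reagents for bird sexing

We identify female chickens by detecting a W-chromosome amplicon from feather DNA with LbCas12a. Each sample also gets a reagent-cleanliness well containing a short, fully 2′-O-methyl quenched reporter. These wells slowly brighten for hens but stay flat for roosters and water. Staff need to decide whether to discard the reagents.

The rise occurs only with target, which points to Cas12a itself.

1. Keep the reagents for now, because activated LbCas12a cleaves even fully 2′-O-methyl or phosphorothioate reporters.
2. Reorder the control entirely in locked nucleic acid, because partial substitution only delays or repositions cuts.
3. Run it with and without hen amplicon past the normal reading time, because protection has varied between laboratories. Require matching traces while a DNA reporter climbs with amplicon.
4. Confirm that only full-length strand appears on a denaturing gel, because fluorescence can miss slight cleavage.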